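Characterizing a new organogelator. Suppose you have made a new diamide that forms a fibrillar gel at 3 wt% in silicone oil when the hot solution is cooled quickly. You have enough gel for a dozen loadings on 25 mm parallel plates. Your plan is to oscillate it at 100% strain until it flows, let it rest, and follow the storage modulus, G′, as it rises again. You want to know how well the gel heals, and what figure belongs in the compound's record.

Measure healing at two strains. A gel of this kind can flow at 100% and recover almost completely, yet regain only about a tenth of its measured G′ after prolonged shear at 700%. Seeing the loss modulus, G″, rise above G′ does not tell you that the test was harsh.

1. Sweep one loading from 0.01% to 1000% strain at 1 Hz. Choose a probe strain in the linear region, usually 0.01–0.1%, so that you can follow recovery without disturbing it.

2. Set aside two fresh samples for 100% and two for a severe strain. This pairing matters most, since the mild result alone can overstate recovery from severe shear nearly tenfold. Match the severe strain to the intended use, or try 700% if that is undecided.

3. Record the initial G′, then cycle each sample at 1 Hz. One workable program is three or four rounds of 10 minutes at the breaking strain and 50 minutes at the probe strain. Use the same timings and probe strain throughout, so that only the breaking strain differs.

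4. Watch the edge during every run. If recovery is much lower at the severe strain, repeat with roughened plates or another gap. Assign the loss to the gel only if a similar loss remains with the edge intact, since a material property should survive a change of fixture.

5. Calculate each recovery as 100 × recovered G′ / initial G′. Using the previous cycle as the denominator conceals losses that build up.

6. To explore the range between, consider climbing from 100% to 700% in increments of 100%, with 3 minutes of breaking and 30 minutes at 0.1% each time. Recovery can fall gradually over these short steps, and each value reflects earlier shear as well as the current strain.

Enter both recoveries in the compound's record, each with its strain, shearing time and rest time.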